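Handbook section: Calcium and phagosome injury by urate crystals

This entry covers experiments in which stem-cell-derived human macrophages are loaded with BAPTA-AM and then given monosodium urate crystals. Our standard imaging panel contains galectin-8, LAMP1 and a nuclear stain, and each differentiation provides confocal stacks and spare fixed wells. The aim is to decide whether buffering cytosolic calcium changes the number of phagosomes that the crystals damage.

A galectin-8 count reflects both damage and recruitment, and recruitment can depend on local Ca²⁺ leakage. BAPTA-AM can remove nearly all the signal even when damage persists or worsens. This dependence is known from bacterially damaged phagosomes, its mechanism is unknown, and off-target chelator effects remain possible. The co-stain below checks it for crystals.

1. Prepare vehicle, 50 μM BAPTA-AM and 50 μM EGTA-AM arms, each with and without crystals. EGTA binds Ca²⁺ more slowly, which helps identify effects of fast, local signals.
2. Add galectin-3 to the panel and make it the primary damage marker, because its recruitment survives chelation. This step matters most. No normalisation can restore missing galectin-8, and bright vehicle controls do not validate it in chelated cells.
3. Pilot crystal doses and times until vehicle cells show clear, unsaturated galectin-3 labelling. This marker favours later, extensive damage, so early samples may show little.
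4. Segment every channel independently, and count galectin-3-only, galectin-8-only and double-positive compartments. Searching inside galectin-8 masks would discard the very phagosomes you need to find.
5. Let D be all galectin-3-positive compartments per cell. If organelle numbers differ, use their fraction of total compartments so that abundance is not mistaken for injury.
6. Calculate ΔD = mean D(crystals) − mean D(no crystals) for each arm and experiment to remove background. Compare arms paired by independent experiment, since batches vary.
7. Report galectin-8 as a separate response, including the share of galectin-3-positive compartments that carry it. A pooled score would inherit its bias.
8. Read the markers side by side. Loss of galectin-8 with steady or increased galectin-3 suggests failed recruitment. Increased galectin-3 can reflect greater injury or poorer repair.
9. Measure release of preloaded dextran if both markers fall or small lesions matter, because leakage needs no protein recruitment. LysoTracker loss is less convincing because it also follows pH.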